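Anyone purifying Bcl-xL might assume that its membrane anchor is dispensable, since its relative Bcl-2 inhibits a calcium channel without one. Yet the same deletion can leave Bcl-xL inactive against that channel, possibly because the anchor concentrates it where it acts.

I often think of this alongside antitrypsin. Analysts clip its sugar chains to obtain cleaner spectra, and in one variant thereby lose a fucose sugar's boost to protease binding. The fucose remains, but probably needs the clipped ends to act. Each shortcut removes something that only seemed peripheral.

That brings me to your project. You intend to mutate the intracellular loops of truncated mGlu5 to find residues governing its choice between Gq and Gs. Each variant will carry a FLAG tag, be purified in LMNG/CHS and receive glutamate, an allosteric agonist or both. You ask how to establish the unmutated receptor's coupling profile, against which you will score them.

Your purification also discards something seemingly peripheral, the material around the protein, and interactions that lean on such material weaken when it goes. For you it is the bilayer, in place of an anchor or sugar tip, so a longer construct would not replace it. You might see Gs drop out with both ligands, and spend months mapping a switch that a membrane would never show.

In LMNG/CHS, mGlu5 can lose just that response while retaining the others, and lipid restores it. The evidence covers one ligand pair, and the mechanism is unsettled. Before making mutants, therefore, divide one preparation between detergent and 12% DMPC:CHAPSO bicelles at 2.8:1. Assay 20 nM receptor with 100 nM G protein and 100 nM BODIPY-FL GTPγS for ten minutes at 15 °C, including ligand-free baselines. If Gs fails only in detergent, don't label that ligand-directed selectivity, and score your mutants in lipid.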